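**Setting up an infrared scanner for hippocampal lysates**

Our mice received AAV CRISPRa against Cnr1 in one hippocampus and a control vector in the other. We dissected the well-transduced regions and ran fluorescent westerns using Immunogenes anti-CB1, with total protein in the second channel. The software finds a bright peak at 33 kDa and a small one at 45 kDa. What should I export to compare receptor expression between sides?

**Best answer**

People usually export the brightest peak or the combined area, but either can conceal upregulation. Even knockout-validated bands need not follow added transcription. After Cnr1 activation, this antibody's 33 kDa signal tends to stay put, while 45 kDa roughly doubles in tissue and rises two- to fivefold in culture.

Export the peaks separately, treating 45 kDa as primary. Confirm linearity, normalize to total protein, and divide each by its own control-side mean. Report both, keeping animals paired for statistics. Not every lab sees this split, so verify it with another antibody.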